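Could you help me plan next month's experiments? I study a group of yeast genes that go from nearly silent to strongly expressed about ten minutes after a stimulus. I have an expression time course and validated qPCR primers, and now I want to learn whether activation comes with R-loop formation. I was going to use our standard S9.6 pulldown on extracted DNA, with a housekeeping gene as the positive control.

With such fast induction, build the project around R-ChIP, the crosslinked immunoprecipitation of tagged RNase H1. Your pulldown could come back blank despite a perfect housekeeping control, most likely because unstable hybrids disappear while unfixed DNA is prepared.

First, introduce tet-off FLAG-RNase H1 or empty vector. Keep both strains in 5 µg/mL doxycycline until 16 hours before collection, then prepare stimulated and resting cultures of each.

Take the greatest care over fixation. While the genes are firing, and before any centrifugation, give the cultures 1% formaldehyde with 100 mM potassium phosphate, pH 7.5, for 10 minutes without changing their temperature. Quench, bead-beat, sonicate and reserve input. Bind to anti-FLAG agarose overnight, wash, undo the crosslinks and run qPCR.

I would believe a gene-body signal that beats three references: resting cells, stimulated empty-vector cells and an intergenic site. Remember that you are measuring enzyme occupancy, and that extra active enzyme can remove some hybrids. The benefit is unproven for most genes, so keep some unfixed cells for your usual assay alongside.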